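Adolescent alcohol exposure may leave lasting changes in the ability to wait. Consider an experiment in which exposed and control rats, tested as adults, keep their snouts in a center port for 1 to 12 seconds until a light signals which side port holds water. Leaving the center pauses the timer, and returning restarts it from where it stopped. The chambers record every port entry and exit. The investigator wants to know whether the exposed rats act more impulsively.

Score incomplete premature responses as a main outcome alongside completed ones. Before the cue, a withdrawal followed by a quick return, with no reward-port visit, is a premature initiation. A reward-port entry is a false alarm. Divide each count by the rat's trials, and compare groups separately at short and long holds, choosing the boundary beforehand. Initiations cost less effort and are several times more frequent, so they can reveal differences that false alarms miss, especially at long holds. They are not always more sensitive and may partly reflect hyperactivity, so report both.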